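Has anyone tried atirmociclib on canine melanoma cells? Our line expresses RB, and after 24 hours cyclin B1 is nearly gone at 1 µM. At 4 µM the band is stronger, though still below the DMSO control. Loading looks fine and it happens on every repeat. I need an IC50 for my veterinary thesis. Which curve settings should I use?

**Best answer:** Show every point, but estimate an apparent IC50 from the descending portion only, adding lower doses if needed. One sigmoid through everything would distort the floor. At 4 µM the drug may reach CDK1 or CDK2 as well as CDK4, stopping cells in G2/M, where cyclin B1 is plentiful.

That explanation is tentative, especially in dogs, so compare DNA histograms and growth at 1 and 4 µM, and include RB-deficient cells. More G2/M, continued growth inhibition and activity without RB suggest extra targets. Renewed growth suggests escape or lost exposure.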